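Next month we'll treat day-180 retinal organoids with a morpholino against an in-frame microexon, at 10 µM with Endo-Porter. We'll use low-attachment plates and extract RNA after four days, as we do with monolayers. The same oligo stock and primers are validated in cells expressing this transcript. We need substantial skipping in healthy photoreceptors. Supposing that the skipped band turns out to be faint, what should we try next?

Most people would blame the oligo design, but your validation in cells argues against that.

The part I'd question is the four days, an interval taken from one system and applied to another that may move more slowly. A process that has barely begun gives the same result as one that will never get far. Materials scientists see this with reactive bone ceramics, which can look harmless to red cells in the customary hour and destroy many of them overnight. Your day-four harvest is that short test. It would understate what 10 µM can achieve, and could push you towards concentrations that injure the cells you want to study.

So try patience and repetition first. In mature retinal organoids, skipping can keep building through the first month, reaching about a third of transcripts at week four after one dose, or over half with weekly doses. That comes from one exon in one line, so your numbers may differ. Higher concentrations do improve early skipping, but toxicity rises from 25 µM.

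Set aside enough organoids now to compare one 10 µM dose with four weekly doses, each with an age-matched control oligo. Log your medium changes, harvest at weeks two and four, and if skipping is still too low, continue for longer before you raise the concentration.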